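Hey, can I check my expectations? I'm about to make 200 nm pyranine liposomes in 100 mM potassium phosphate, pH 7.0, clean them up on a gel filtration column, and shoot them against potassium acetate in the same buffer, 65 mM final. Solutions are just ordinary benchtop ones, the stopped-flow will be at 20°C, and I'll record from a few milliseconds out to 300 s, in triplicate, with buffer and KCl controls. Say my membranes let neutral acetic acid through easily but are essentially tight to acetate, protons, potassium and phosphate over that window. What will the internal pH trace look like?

I start from what pyranine reports, which is the protonation of the trapped dye. At pH 7.0, 65 mM acetate supplies roughly 0.4 mM neutral acid. This enters and releases protons until its concentration is equal on both sides. Balancing the trapped acetate against the phosphate it protonates, I get roughly 20 to 25 mM of uptake and an internal pH near 6.6. With the ions impermeant, nothing can then discharge that gradient.

Could dissolved carbon dioxide reshape the trace? It crosses readily, and the outside is a large reservoir. But air-equilibrated buffer holds only roughly 15 µM CO2 and 0.1 mM bicarbonate. As the interior acidifies, some of its bicarbonate leaves as CO2, consuming less than 0.1 mM of protons, whereas I would need several millimolar to matter. Continued shuttling would require bicarbonate to cross too, which is implausible at a useful rate in membranes tight to acetate. I can dismiss that.

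What would I see if no acid entered? The added salt would still shrink the vesicles by roughly a third, concentrating dye and phosphate and changing scattering and ionic strength. That could give a small, fast signal, which the KCl control will show and an excitation ratio will reduce. Shrinkage also shifts my endpoint, but by only about a tenth of a pH unit or less, so it cannot mimic or hide the acidification.

So I expect a rapid fall from pH 7.0 to roughly 6.6, followed by a flat plateau out to 300 s, with no appreciable recovery. The fall should take roughly tens to hundreds of milliseconds, depending on the lipid, and its start may be lost in the dead time. Fluorescence excited near 455 nm will drop and stay down, while the buffer control stays flat and KCl gives at most a small step.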